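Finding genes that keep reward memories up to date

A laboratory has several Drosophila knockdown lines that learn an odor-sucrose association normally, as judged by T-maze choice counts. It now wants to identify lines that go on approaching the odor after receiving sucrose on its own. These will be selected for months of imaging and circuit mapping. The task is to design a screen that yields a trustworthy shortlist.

Most investigators would first rerun the maze's sugar step with the odors switched off. Under those conditions even normal flies keep their preference, so the screen cannot distinguish a defective line from a healthy one.

Establish the loss in genetic controls first, using agar vials that resemble the starvation housing. Three hours after conditioning, allow five minutes on dried sucrose paper, with matched groups on plain paper. Exclude added odors, since a novel one protects the memory and could mimic a hit. Return the flies to sugar-free agar and test at six hours.

Calculate performance as (rewarded-odor choices − other choices) / total, averaging reciprocal sets, with at least ten replicates per condition. For each genotype, subtract the sucrose score from the plain-paper score. Shortlist lines with sound baseline memory whose loss is reliably smaller than that of their controls.

Training in vials does not remove the effect of vial exposure, so context mismatch is not the requirement. The critical feature is unknown and the evidence is from one laboratory. Validate any high-throughput chamber against housing vials before screening.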